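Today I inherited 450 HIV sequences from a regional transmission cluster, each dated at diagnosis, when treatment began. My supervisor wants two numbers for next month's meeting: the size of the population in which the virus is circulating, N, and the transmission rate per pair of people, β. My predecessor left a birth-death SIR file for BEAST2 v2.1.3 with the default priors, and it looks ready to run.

Convergence won't reassure me here, because those defaults can overshoot N roughly fivefold and undershoot β roughly tenfold. I'll cross-check both by approximate Bayesian computation, which tends to get much closer. That means simulating ten trees per proposal, scoring them against my dated phylogeny with a normalized tree-shape kernel, and steering the chain toward higher average similarity. BEAST2 remains my better source for removal and sampling rates. Not every lab sees this pattern, so I need to put alignments with known parameters through both pipelines before presenting anything.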